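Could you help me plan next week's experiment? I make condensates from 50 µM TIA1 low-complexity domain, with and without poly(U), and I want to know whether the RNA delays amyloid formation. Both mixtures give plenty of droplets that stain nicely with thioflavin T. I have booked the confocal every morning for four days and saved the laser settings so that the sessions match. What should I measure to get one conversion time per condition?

Book a plate reader as well. Your droplets already stain, and they could remain equally bright and spherical all week despite amyloid forming, so the confocal might miss the event.

Load both mixtures with 15 µM dye, seal the plate, and immediately start reading every 15 minutes at 440 nm excitation and 485 nm emission. Subtract matching blanks. Your number is the time when fluorescence reaches (initial + plateau)/2, repeated across independent preparations. Make negative-stain electron microscopy grids at the start and end. Accept a lasting rise plus new, unbranched fibrils even if no droplet brightens.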